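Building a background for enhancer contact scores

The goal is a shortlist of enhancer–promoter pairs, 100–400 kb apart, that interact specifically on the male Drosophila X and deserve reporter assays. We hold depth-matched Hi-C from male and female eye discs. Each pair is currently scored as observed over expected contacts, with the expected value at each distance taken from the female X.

Hi-C counts arise as distance-dependent background times specific enrichment: O = P(s) × E. The current male score is therefore E × P_male/P_female, proportional to E × s^Δb, where Δb is the male-minus-female log-log slope. Female X homologs pair, whereas the lone male fibre apparently bends more freely. One polymer model predicts positive Δb from this alone, so distant pairs can score higher without regulatory change, despite matched depth. Removing female inter-homolog reads would worsen this bias. Instead, divide each X by its own median at each separation, compare those enrichments, and check that the distance trend disappears.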